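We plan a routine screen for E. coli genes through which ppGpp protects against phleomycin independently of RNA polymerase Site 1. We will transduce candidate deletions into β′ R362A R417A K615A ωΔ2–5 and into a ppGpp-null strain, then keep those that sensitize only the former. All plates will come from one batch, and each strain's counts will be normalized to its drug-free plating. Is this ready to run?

Unequal plating efficiency is the obvious objection, but your normalization handles it.

My concern is that the screen defines "independent" by a background in which the main route is merely presumed dead. Partly disabled machinery often carries substantial traffic, so whatever relies on it gets assigned to another route. Protease researchers meet this when they replace the key residue at a cleavage site and still get fragments, probably because the same enzyme cuts next door.

Your background was designed from low-resolution structures and retains most of the guanine pocket. It keeps much of the protection that Site 1 provides, probably through residual ppGpp binding. Genes serving Site 1 itself could therefore pass your filter and be reported as a separate pathway.

Change the background first. Use β′ K615A I619A D622A Q623A with wild-type ω, which eliminates base recognition and nearly matches ppGpp-null sensitivity. Verify binding loss with purified elongation complexes and 0.1 µM radiolabeled ppGpp, running wild type alongside and staying at or below 12.5 µM complex to avoid precipitation. Then choose a phleomycin dose that leaves measurable survival, and start the transductions.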